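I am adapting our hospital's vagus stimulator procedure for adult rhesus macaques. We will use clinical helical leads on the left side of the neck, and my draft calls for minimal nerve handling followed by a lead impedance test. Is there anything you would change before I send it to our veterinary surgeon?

Standard practice leaves the epineurium intact, but in rhesus macaques that can enclose an adjacent or fused sympathetic trunk, even with normal impedance. Add a magnified search along the entire exposure. Separate the trunk before placing the coils, dividing shared epineurium where necessary and leaving fascicles unharmed.

Before closure, run 30-second trains with the monkey breathing spontaneously on propofol. Require a consistent respiratory rate drop exceeding 20%, and expect hardly any bradycardia. Treat cardiac acceleration as possible sympathetic capture. That sign is sparsely documented, so examine the coils, reposition them and stimulate again.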